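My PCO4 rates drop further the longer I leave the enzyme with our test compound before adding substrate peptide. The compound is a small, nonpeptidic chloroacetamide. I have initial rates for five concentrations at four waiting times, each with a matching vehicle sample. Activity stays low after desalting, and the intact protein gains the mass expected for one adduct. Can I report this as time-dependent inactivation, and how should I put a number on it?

Yes, and you should keep the preincubation design. It can mislead when PCO4 waits with an unreactive substrate-like peptide, which may raise its rate enough to conceal inhibition. Your compound is a nonpeptidic electrophile, so that concern does not apply. The adduct and the lasting activity loss support ordinary covalent inactivation.

Divide each rate by the vehicle rate for the same waiting time. At each concentration, plot the natural logarithm of that fraction against time, and take the negative slope as kobs. Then fit kobs = kinact × [I] / (KI + [I]), where [I] is the compound concentration during the wait. If the plot of kobs against concentration stays straight, report only its slope, kinact/KI.

Check that the compound was in large excess over enzyme and that little further inactivation occurred during the rate measurement. Report the temperature, pH and reducing agents as well, since reductants can consume electrophiles. Your matched vehicle samples already account for activity lost simply through standing, so the existing time series is the right basis for the analysis.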